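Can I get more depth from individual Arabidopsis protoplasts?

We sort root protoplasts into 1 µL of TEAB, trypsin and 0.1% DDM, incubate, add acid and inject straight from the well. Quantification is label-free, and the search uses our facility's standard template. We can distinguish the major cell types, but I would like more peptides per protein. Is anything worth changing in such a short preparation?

Best answer: Count your cysteine-containing peptides. You probably have almost none, because unprotected cysteines oxidize or stay tied up in disulfides. Full reduction and alkylation would bring extra handling and side reactions, but you only need the reduction. DTT protects the thiols until your acid takes over.

Try 1 mM fresh DTT in your 1 µL of mix, alongside 100 mM TEAB at pH 8.5 and 3 ng/µL trypsin. Incubate sealed at 50 °C for two hours, immediately bring to roughly pH 2 with 3 µL of 0.5% TFA, and chill. Then set cysteine to unmodified in that template. It probably assumes carbamidomethylation, which would conceal what you recover.

As smaller refinements, 1.5 ng/LysC-free microliter is a sensible dose of Lys-C to add for fewer missed cleavages, and 0.01% DDM may be plenty.

Not every lab sees a benefit, so test this on your protoplasts. Split a plate of similarly sized cells between mixes with and without DTT, shuffle the injections, and compare cysteine and total identifications with no match-between-runs or pooled references. If you ever return the peptides to neutral pH, you will need to alkylate.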